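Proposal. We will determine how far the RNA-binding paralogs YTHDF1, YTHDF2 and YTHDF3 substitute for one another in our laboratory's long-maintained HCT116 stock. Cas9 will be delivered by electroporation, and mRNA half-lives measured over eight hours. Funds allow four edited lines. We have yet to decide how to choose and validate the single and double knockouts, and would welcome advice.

Review. Any choice of genotypes presumes that you know which family members the starting cells use. A cultured line may carry a gene without expressing it, and then the number of edits no longer tells you the number of missing proteins. Were YTHDF3 silent, its deletion would look harmless, while a YTHDF2 knockout would leave only YTHDF1. You might then report little redundancy where a substitute was simply unavailable.

I have no evidence of this in HCT116. However, unedited HAP1 cells can lack FASTKD2, one of a family of six, and the disagreement between laboratories on that point argues for testing one's own cells.

Please begin with RT-PCR and paralog-specific immunoblots for all three members in your stock, each beside a line known to express it. Choose the four genotypes afterwards. If a member is undetectable, move to a line with all three, or restore it in both parent and knockouts. Validate each clone by blotting the entire family again, because removing one protein can raise or lower another, and confirm that re-expressing the target brings the others back to their starting levels.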